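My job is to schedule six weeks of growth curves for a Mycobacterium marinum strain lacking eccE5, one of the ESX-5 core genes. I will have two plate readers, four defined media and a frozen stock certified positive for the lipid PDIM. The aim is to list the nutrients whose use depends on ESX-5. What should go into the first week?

Before filling the calendar, I should think about how this stock came to exist. It was grown up without a function that is normally indispensable, and any cell with an accidental workaround would have taken over. Edited human cells can dwindle after polyethylenimine delivery for a related reason, probably being overtaken by neighbours that got less of the toxic reagent.

My overtakers would be cells with a porous outer membrane, which is known to make ESX-5 dispensable. If nutrients seep through it, I'll spend six weeks producing a list that is too short.

The certificate can't reassure me, since these mutants can be porous and still make PDIM. Week one goes to obtaining the exact parent and a complemented mutant, and starting triplicate lawns of all three strains. Each gets a disc of 200 µg ampicillin with 25 µg clavulanic acid. If both derivatives give larger zones despite restored PE_PGRS secretion, I'll record a secondary defect, and warn that my list applies only to that background.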